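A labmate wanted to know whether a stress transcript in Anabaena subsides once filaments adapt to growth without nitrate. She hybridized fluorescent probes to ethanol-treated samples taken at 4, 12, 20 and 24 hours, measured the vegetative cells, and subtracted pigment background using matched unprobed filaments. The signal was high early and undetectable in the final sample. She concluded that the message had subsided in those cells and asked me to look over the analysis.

Her conclusion stands. Had she been scoring heterocysts, a blank at 24 hours would have called for sampling on to about 48, because their new envelope seems to exclude probes only for a time. She measured vegetative cells, which never build that envelope, and their neighbors' walls do not keep probes from reaching them. Her background subtraction is also appropriate for this cell type. She should plot the corrected intensities by culture and report that the transcript dropped below detection in vegetative cells by 24 hours, without extending the series.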